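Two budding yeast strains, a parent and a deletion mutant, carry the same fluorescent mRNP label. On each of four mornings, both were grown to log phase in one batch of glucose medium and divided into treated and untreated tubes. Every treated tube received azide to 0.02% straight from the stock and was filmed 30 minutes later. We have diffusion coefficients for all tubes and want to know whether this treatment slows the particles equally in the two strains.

Write each treated coefficient as K = K₀ × r, where K₀ is the untreated value and r depends on strain and delivery. Delivery confounds a comparison when some cultures are dosed directly and others after a sugar-free wash, because washing substantially weakens the slowing, possibly by limiting acidification. Here every treated tube was dosed straight from the stock, so delivery is constant and the ordinary comparison is valid. Calculate 1 − K/K₀ for each strain, subtract parent from mutant within each morning, and report the mean of the four differences with its confidence interval.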